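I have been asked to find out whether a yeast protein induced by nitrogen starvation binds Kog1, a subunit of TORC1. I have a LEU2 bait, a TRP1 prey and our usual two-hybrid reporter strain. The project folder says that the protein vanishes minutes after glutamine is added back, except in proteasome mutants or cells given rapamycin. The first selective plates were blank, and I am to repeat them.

My plates feed the cells, so they probably trigger the prey's destruction. Rapamycin is tempting, but a protective dose stops the growth I need, and a lower one may not protect. I will block the proteasome itself, adding 75 µM MG-132, 0.5% DMSO and 0.003% SDS to agar at 55°C. The SDS lets the drug in. After three days at 30°C, I will compare the pair with a negative control, also using plates with only DMSO and SDS. This recipe is little tested, so I will check prey accumulation by immunoblot.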